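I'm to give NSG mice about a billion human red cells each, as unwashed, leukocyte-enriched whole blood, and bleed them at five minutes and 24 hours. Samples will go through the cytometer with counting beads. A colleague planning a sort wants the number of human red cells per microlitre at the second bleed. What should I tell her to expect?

That schedule leaves long stretches unobserved, in which an effect could come and go. Silenced yeast DNA, for instance, strongly resists an induced polymerase at first but later leaks, possibly through brief openings, so late sampling understates the protection.

Something probably will come and go here. Human cells are partly sequestered by five minutes, and with this product, red cells normalized to that low point tend to top 100% over two to four hours, apparently as they return.

But that misleads only if I divide by the early value or infer what happened between bleeds. She needs an absolute count at 24 hours, which I'll measure directly, and any earlier comings and goings are already included in it. I'll tell her to expect few human red cells, keep the schedule as written, and report cells per microlitre.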